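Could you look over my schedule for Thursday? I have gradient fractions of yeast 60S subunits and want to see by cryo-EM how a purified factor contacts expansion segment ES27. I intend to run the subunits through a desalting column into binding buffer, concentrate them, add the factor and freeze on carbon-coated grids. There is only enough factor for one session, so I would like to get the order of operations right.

Drop the column. Taking away all the sucrose can make lone subunits clump and disorder their outer rRNA, even over carbon.

Bring the fractions to roughly 12% sucrose and 100 mM KCl, then concentrate. Arrange the final mix, counting the factor's volume, to contain 1.2% sucrose. That figure is borrowed from sparse human work, so first check dispersion and contrast around it without factor.

If ES27 is invisible, even beside a 2 Å core, see whether more sucrose restores it before concluding that the factor leaves it mobile.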